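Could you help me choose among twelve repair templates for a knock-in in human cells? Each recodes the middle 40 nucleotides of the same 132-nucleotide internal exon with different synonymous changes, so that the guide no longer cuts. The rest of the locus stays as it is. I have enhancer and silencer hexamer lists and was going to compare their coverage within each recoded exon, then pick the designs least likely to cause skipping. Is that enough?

Yes, that is a reasonable way to choose. Counting within the exon misleads when candidates come from different genomic neighborhoods, because a favorable density may just reflect the region. Those candidates need comparing with their own flanking introns. Your twelve designs sit between the same introns, so that background is a constant and cannot reverse their order on either list.

Write out the complete exon for each design and for the wild type, so that you catch hexamers spanning the edges of the recoded patch. Leave off the three bases at either end, which belong to the splice signals. For each list, mark the positions covered by any match, count them once, and divide by the length scanned.

Favor templates that keep enhancer coverage near or above the wild-type level without adding silencer coverage. Also check that none creates a plausible new donor or acceptor site.

Motif counts are only a rough guide to inclusion, so take two or three designs forward and compare edited and unedited cells by RT-PCR from the neighboring exons.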